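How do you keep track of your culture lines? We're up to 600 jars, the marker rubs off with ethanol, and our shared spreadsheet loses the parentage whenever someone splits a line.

Give every jar a unique, permanent ID on a printed label, and record each transfer as a new row that names its parent jar. That fixes both problems, and a spreadsheet can handle it at your scale.

1. Use a thermal-transfer printer with resin ribbon and polypropylene or polyester labels, or laminated Brother TZe tape for a cheaper start. Avoid direct thermal labels, which darken with ethanol and heat. Test a few with your spray first.
2. Print a plain serial number such as J00601, its QR code, the line name and the date. Keep ancestry out of the ID, since names like 12a.2.b soon become unmanageable. Label the jar's side after autoclaving, because lids get swapped.
3. Keep one sheet for lines, holding species, genotype, source and initiation date. Keep another for jars, holding jar ID, parent ID, line, date, medium batch, operator and status.
4. At every subculture or split, give each new jar a new ID. If J00601 becomes three jars, add three rows with J00601 as their parent, and mark the original as transferred. Never delete rows, reuse numbers or pool different lines.
5. Enter transfers through a form, using a cheap 2D barcode scanner at the hood to scan the parent and then the daughters. Make the parent field compulsory, protect old rows and keep automatic backups.

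To change over, number the existing jars as they come up for subculture, starting today with any whose writing is fading. Record uncertain parentage as unknown rather than guessing. Until the printer arrives, pencil on autoclave tape survives ethanol well.

If people keep breaking the sheet, Airtable or Baserow gives you properly linked records with little setup. A full laboratory inventory system is mainly worthwhile when you need audit trails or reach several thousand jars.

Add a calculated date for the next transfer, too. People keep records current much more willingly when those records produce their weekly work list.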